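A geneticist sizing long CAG repeats would naturally assume that thousands of input genomes make one PCR trace dependable. Yet peaks shift between reactions, possibly because few long templates amplify. Reinjecting one product cannot reveal this. Repetition tests only the steps that are allowed to vary.

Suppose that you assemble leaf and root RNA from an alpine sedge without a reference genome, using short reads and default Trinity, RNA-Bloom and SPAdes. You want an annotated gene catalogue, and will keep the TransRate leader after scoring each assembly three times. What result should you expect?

These repeats all share one scoring rule, so their agreement leaves its influence unmeasured.

| Repeat sizing | Assembly choice |
|---|---|
| One reaction | One score |
| Reinjection | Rescoring |
| Convincing peak | Consistent winner |
| Fresh reaction | Different score |

Reactions differ unpredictably and can be averaged, whereas scores have standing preferences that you must decide between. TransRate tends to reward correctness and low duplication while overlooking fragmentation. Expect a steady winner, probably SPAdes, which may leave many genes in pieces.

RSEM-EVAL is no neutral substitute. It follows completeness, tolerates duplicates and misassemblies despite a size penalty, and can almost invert the ranking. Reports from different labs conflict, so check your own candidates:

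- Run both scores with identical reads and one minimum contig length.
- Count known proteins recovered nearly whole in one contig.
- Compare duplication among BUSCO's normally single-copy genes.
- Exclude broken or incomplete assemblies, and among similarly complete survivors choose the least redundant.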